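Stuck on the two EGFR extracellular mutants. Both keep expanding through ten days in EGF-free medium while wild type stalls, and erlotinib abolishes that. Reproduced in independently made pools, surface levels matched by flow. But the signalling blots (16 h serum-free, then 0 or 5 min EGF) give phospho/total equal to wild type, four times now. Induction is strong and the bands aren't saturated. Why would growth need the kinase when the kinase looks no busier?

Your mutants most likely have a small ligand-independent activity that these blots miss. Five minutes of EGF measures maximal output, while the zero lanes probably sit too near background to compare. Growth reflects weak signalling sustained over days.

1. Test basal activity first, in the actual EGF-free growth medium with its usual serum. Activating ERBB4 variants can match wild type after overnight starvation and a ligand pulse, yet exceed it after days of deprivation. EGFR may differ, so harvest on days 2, 4 and 8, alongside wild type and a known activator such as L858R. Run 40 to 50 µg with no stimulated lanes, and probe pY1068, total EGFR (which deprivation can change), phospho-ERK and phospho-AKT. Treat parallel dishes with 1 µM erlotinib for two hours to define background. If bands remain faint, immunoprecipitate EGFR and blot for phosphotyrosine.

2. The mutants may respond better to traces of autocrine ligand. Some extracellular mutants respond unusually strongly to weak ligands, so titrate amphiregulin and epiregulin, alongside EGF at 0.01 to 10 ng/ml. Growth that fails at low density or with ligand-neutralising antibodies would support this. Cetuximab is harder to interpret because the mutations may alter its binding.

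3. They may switch off slowly. Pulse with EGF, wash, and follow phospho and total receptor at 15, 60 and 240 minutes.

If all three are negative, check that adding T790M rescues growth in erlotinib, confirming that the drug acts on target. Meanwhile, qPCR for DUSP6 and EGR1, with and without erlotinib, can reveal sustained signalling too weak to blot.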